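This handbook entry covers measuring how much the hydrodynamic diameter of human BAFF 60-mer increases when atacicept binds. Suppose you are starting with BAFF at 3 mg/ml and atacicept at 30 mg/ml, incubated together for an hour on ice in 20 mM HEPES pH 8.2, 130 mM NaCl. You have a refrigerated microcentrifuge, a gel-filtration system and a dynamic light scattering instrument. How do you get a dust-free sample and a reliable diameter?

Most people would spin cold and measure the supernatant. They would be sizing a sample of mostly free atacicept, because the complex precipitates on ice at these concentrations.

1. Centrifuge at 4°C and **keep the pellet**, which holds the complex. Reserve the supernatant until recovery is confirmed.
2. Dissolve the pellet in the same buffer at room temperature. Warming reverses the precipitation and chilling restores it, so use no more ice.
3. Gel-filter at room temperature (Superdex 200 Increase 10/30, 0.6 ml/min) and take the early peak. This removes free atacicept, which would bias the size.
4. Stain 2.5 µl at 20 µg/ml with 2% (w/v) uranyl formate, since aggregates also elute early and scatter strongly. Look for single coated particles near 340 Å, versus 220 Å for BAFF alone. These are microscopy widths rather than hydrodynamic diameters.
5. Measure the complex and bare BAFF in the same buffer with the cell at room temperature, and report the difference between their diameters.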